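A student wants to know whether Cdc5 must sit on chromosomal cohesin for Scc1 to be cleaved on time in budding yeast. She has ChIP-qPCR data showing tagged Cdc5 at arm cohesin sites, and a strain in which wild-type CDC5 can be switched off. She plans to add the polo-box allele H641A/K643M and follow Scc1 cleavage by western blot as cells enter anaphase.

**1. Would normal cleavage show that recruitment is unnecessary?**

No. H641A/K643M alters only the phosphate pincer and leaves roughly 50–70% of Cdc5's signal at cohesin sites, which might suffice.

**2. Does that remainder imply another recruitment pathway?**

No. Recruitment there depends almost entirely on the polo-box and Scc1's phosphorylatable serines. This allele merely weakens docking.

**3. What should she use?**

She should disrupt the peptide-binding cleft with W517F/V518A/L530A, or alternatively W517F/H641A/K643M. Before timing cleavage, she should repress wild-type CDC5 and confirm normal mutant protein levels and near-background ChIP signal.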